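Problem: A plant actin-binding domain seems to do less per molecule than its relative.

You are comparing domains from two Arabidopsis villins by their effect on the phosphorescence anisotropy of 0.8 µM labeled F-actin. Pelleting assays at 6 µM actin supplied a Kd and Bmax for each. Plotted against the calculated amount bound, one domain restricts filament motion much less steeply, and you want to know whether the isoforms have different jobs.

Check occupancy first. Kd and Bmax are apparent constants that may not survive diluting the actin, even with depletion correction. If only half the calculated amount binds, each molecule looks half as effective.

Repeat cosedimentation at 0.8 µM across the full titration, matching label, phalloidin, buffer and temperature. Enlarge the reactions to keep pellets measurable, then replot against measured molecules bound per protomer. Test both domains, since one can follow predictions while its relative fails. Evidence for such failures is limited, so overlay measured and predicted curves to judge your own case.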